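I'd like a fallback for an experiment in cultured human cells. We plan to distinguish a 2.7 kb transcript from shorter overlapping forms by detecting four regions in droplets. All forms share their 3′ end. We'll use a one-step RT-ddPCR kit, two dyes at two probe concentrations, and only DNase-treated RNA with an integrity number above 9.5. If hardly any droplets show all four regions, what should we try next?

Most people would blame the extraction, but your quality cutoff makes general degradation unlikely. Consider instead how many things must succeed for one molecule to be called complete. When a verdict needs several detections at once, a single miss changes the category, and each added requirement is another opportunity.

In your droplets, all four regions must be reverse transcribed from one RNA. Missing any of them turns a long transcript into an apparent partial one, so you might decide that the cells scarcely make it. One-step reportedly struggles with four regions, although that warning has no published data behind it.

I would next make the cDNA in a tube and partition it afterwards. Use about 500 ng of RNA, SuperScript IV and just one gene-specific primer, immediately downstream of the most 3′ amplicon. A continuous copy can carry the linkage over nearly 3 kb, whereas hexamers or pooled primers would split it up. Run a dilution series, and work where fewer than 20% of droplets are positive for anything.

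Two-step can also make whole RNA look truncated, and labs have had mixed outcomes that nobody has explained, so test both workflows on known material. Begin with full-length DNA, aiming for under about 6% partial patterns. Then run full-length synthetic RNA and compare its Poisson-corrected intact fraction with electrophoresis. Finally, knock down the long form in your cells. If the short forms are real, their counts should hold steady.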